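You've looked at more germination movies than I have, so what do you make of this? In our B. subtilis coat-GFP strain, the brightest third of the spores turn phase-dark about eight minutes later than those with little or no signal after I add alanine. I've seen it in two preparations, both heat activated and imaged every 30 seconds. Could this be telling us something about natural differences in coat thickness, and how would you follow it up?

It could, but my first suspicion is that the fusion itself slows germination. Brightness reports how much tagged protein is present, which needn't track thickness, and extra fusion could hinder alanine access. Bright spores might also have sporulated at a different time or matured differently.

Is the fusion on a plasmid? That alone can leave some spores with little or no signal, even when nearly all keep the resistance marker. If so, repeat with a single chromosomal copy.

I'd first compare germination times with the untagged parent, prepared alongside. A slow tail unique to the tagged strain implicates the fusion. Take just one GFP image before adding alanine, then use phase alone to minimize photodamage.

If the distributions match, sort bright and dim spores and measure their coats by thin-section electron microscopy. Also germinate both fractions after chemical decoating. Losing the delay would support a coat barrier, while keeping it would point toward germinant receptors or other inner components. Confirm with a second coat marker before calling it natural variation.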